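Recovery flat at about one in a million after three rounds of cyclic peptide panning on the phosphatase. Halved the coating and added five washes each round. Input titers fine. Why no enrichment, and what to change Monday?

My best bet is that you tightened the selection before there was anything to enrich. First-round binders are rare and often weak, so less target and more washing can lose them as fast as you amplify them. One in a million is ordinary background.

The next suspect is the phosphatase, which may coat poorly or unfold on plastic. If it is a cysteine-dependent enzyme, the active site can oxidize, while DTT or TCEP added to protect it can open disulfide-cyclized peptides. Third is poor display or takeover by insertless phage, neither of which shows in input titers.

On Monday, test a coated, washed well for activity with pNPP or DiFMUP, alongside soluble enzyme. Pan the round three pool on target and blocker-only wells with five gentle washes, and sequence about 20 clones each from that pool and the starting library. A tenfold excess on target means binders are present and worth screening. An inactive well points to immobilization. Empty or frameshifted clones mean going back to a good library stock, shortening amplification to about five hours, and checking helper phage and induction if it is a phagemid.

Unless the pool shows binding, restart from the naive library. Capture biotinylated phosphatase on streptavidin beads, confirm activity, and wash out reductant just before adding phage. Use about 100 pmol of target and at least 100 copies of each clone, binding for one to two hours. Wash three to five times with TBS containing 0.05% Tween, since phosphate inhibits many phosphatases. Elute for ten minutes in pH 2.2 glycine, neutralize, and amplify the entire first eluate.

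Keep conditions constant in round two, deplete on bare beads, and alternate streptavidin with neutravidin. Run a no-target control every round, and tighten only once target recovery beats it tenfold. If four gentle rounds on active enzyme give nothing while a control target enriches, try pooled libraries with other ring sizes, ideally on p8 for avidity.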